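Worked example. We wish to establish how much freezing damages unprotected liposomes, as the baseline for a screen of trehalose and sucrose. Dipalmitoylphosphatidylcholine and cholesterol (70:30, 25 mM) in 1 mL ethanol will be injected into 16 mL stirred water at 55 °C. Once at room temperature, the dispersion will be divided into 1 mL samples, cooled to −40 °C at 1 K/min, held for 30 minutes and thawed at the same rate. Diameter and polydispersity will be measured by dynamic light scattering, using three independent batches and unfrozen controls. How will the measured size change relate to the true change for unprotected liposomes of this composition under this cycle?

Freezing damages liposomes largely by crowding and dehydrating them between ice crystals, so that they aggregate and fuse. Ethanol injection leaves its solvent behind, here about 6% by volume, or 1 M. Could that itself protect them? Ice excludes ethanol, which concentrates enough to keep roughly a tenth of the sample liquid at −40 °C, giving the vesicles room to stay apart. Concentrated ethanol can also fuse bilayers, but 30% cholesterol restrains this. Unfrozen controls cannot reveal the protection.

The measured size change will therefore probably understate the true unprotected change, leaving little damage for either sugar to prevent. We should dialyse out the ethanol, recheck the starting size, and then freeze.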